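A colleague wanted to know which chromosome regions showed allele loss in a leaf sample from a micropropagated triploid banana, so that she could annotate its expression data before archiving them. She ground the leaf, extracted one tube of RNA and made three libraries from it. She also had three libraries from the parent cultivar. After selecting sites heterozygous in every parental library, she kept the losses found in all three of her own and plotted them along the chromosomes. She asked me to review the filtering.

Her filtering is appropriate. Requiring agreement causes trouble when the replicates are different plantlets or organs. After tissue culture, those can hold different deletions or different proportions of mutant cells, so one intact sample can veto a real event in the others. Such samples need to be compared with the parent individually.

Her three libraries, however, came out of one tube of RNA. Whatever mixture of cells the leaf contained, all three represent that same mixture. Disagreement among them reflects library preparation, read sampling or sequencing error, which is what her filter is meant to remove. Her question also concerns only this sample.

I told her to keep the consensus calls, check that the sites have adequate depth in each library, and mark the runs where neighboring genes lose alleles together. She can also pool the three sets of counts for more precise allele fractions. The annotation should describe these regions as allele loss in RNA from this leaf, since calling them deletions would take evidence from genomic DNA.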